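PCR testing of grafted citrus shoots is meant to reveal which varieties succumb to the greening bacterium. Yet on an infected rootstock, a stem can test positive while its leaves stay negative and its wood transmits nothing. Bacteria probably keep arriving from below, and their DNA remains detectable after they die.

PET scans of injected cells have a similar weakness. The cells carry a radioactive metal, which escapes when they die and lodges in bone, exaggerating how many went there. In both cases, the signal outlives the state of affairs it is supposed to report.

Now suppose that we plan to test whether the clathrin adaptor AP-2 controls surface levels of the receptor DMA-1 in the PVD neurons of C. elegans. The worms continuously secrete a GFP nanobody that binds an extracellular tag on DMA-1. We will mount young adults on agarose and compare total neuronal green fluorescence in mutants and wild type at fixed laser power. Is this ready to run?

Here too, a lasting marker has days to collect somewhere unintended. Nanobody rides inward with the receptor, so endosomes can accumulate signal as stems and bone do. Losing AP-2 dims this neuron, probably because that internal supply dwindles, and we would wrongly take the dimming as proof of less surface receptor.

The green records past surface exposure, so the plan first needs to establish which pool supplies it. In wild type, compare summed fluorescence in puncta with diffuse fluorescence. Because puncta can also be surface clusters, check their overlap with AP-2 and the late endosome marker RAB-7. Then measure total green and puncta per micron separately in each genotype. If both fall, suspect reduced uptake before reduced surface abundance.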